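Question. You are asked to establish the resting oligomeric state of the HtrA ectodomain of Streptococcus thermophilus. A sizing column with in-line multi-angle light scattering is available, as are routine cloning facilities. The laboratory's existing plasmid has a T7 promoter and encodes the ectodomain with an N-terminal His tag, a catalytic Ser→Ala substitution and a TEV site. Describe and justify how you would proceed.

Model answer. Although an elongated protein can look too heavy on a sizing column, the light-scattering detector removes that concern by measuring mass independently of elution position.

The remaining difficulty is that the available material is a proxy, modified to make it easier to handle. A proxy is informative only about properties that the modification spares, and measurements on the proxy alone cannot reveal which those are.

Here the modification abolishes proteolysis, and the property wanted is assembly. The two are not always separable: in one Gram-positive HtrA, Ser→Ala yields mostly hexamer although the wild type is monomeric. The existing plasmid could thus give an accurate mass for a complex that the resting enzyme does not form. Since the mechanism is unsettled, refolding to remove ligands would not rule out the mutation as the cause.

I would therefore make the wild type, with identical boundaries and tag, and base the assignment on it. Related ectodomains can be purified without inactivation, so I would use native nickel affinity and size exclusion for both proteins, retaining all peaks. After verifying the wild type's length by SDS-PAGE and its activity on β-casein (10 µM each, 37°C), I would compare masses without substrate at 10, 50 and 200 µM. I would accept an intact, active monomer without expecting a trimer, and describe any assembly confined to the variant as mutant-associated.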